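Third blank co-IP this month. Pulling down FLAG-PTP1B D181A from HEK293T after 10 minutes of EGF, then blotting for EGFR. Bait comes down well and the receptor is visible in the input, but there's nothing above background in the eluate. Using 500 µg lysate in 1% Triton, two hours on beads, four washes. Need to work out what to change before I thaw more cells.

My best bet is that the trap's active site is blocked or oxidised. D181A needs a free, reduced Cys215 to hold EGFR. In order, I'd check these:

1. Vanadate competes for the active site and is in many phosphatase inhibitor cocktails. Leave it out, along with iodoacetamide and NEM.
2. The cysteine may be oxidising. Add 1 mM EDTA and fresh 1 mM DTT to the lysis and wash buffers. Much more DTT can damage the FLAG antibody.
3. EGFR may be poorly phosphorylated or not yet within reach, since PTP1B sits on the ER and mainly meets internalised receptor. Starve overnight and compare 10 and 30 minutes of 100 ng/ml EGF.
4. You may be below detection, as 293T cells have modest EGFR levels. Use 1 to 2 mg of fresh lysate and three quick, cold washes, then load the whole eluate.

Before thawing anything, read the cocktail's ingredients and blot leftover input for EGFR pY1068. A strong band points towards the trap or scale, while a weak one suggests poor stimulation or dephosphorylation after lysis.

Next time, include wild-type PTP1B and split the D181A lysate with and without 1 mM vanadate, omitting DTT and EDTA from the vanadate half. Real trapping should drop with vanadate. If everything stays blank, co-transfect EGFR or try the stronger D181A/Q262A trap.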